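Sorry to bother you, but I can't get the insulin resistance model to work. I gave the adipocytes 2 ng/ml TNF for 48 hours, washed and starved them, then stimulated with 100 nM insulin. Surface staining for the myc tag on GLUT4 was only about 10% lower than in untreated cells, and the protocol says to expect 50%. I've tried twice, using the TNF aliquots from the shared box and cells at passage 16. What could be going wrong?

My first suspect is the shared TNF, which loses activity with repeated thawing or storage without carrier. In order, I'd check these:

1. The TNF may be weak. Make up fresh mouse TNF as directed, with 0.1% BSA, and keep single-use aliquots at -80°C.
2. The exposure may be too short. At 2 ng/ml, many protocols use 96 hours with fresh TNF daily. Keep the washout and starvation to about two hours to limit recovery.
3. The insulin dose may hide the defect. Resistance is often clearer at 1 nM than at 100 nM.
4. Passage 16 cells may differentiate poorly. If fewer than about 80% have droplets, or insulin raises surface myc less than threefold in controls, thaw an earlier vial.

The quickest test is to give old and fresh TNF at 10 ng/ml for 15 minutes and blot for IκBα, which active TNF should deplete. Then compare 48 and 96 hours on one plate with 0, 1 and 100 nM insulin. Normalise to total reporter and compare the rise over basal, because TNF can raise basal signal.

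Include wells given 10 nM insulin for 24 hours, washed thoroughly before starving. They provide a positive control for resistance and a fallback model if TNF still disappoints.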